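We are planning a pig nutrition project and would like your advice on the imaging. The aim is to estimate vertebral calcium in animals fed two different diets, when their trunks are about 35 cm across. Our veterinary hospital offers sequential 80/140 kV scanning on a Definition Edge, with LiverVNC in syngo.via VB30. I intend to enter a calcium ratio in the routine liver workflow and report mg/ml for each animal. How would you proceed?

Taken straight from the liver workflow, your numbers could make well-mineralised pigs look short of calcium. In phantoms as wide as these animals, the default iodine beam-hardening correction lowers calcium estimates by about a fifth and leaves mineral in the virtual non-calcium image. It applies iodine's size adjustment to a material that needs less, and a quieter scan will not cure that.

Begin by deactivating the correction. Put 50, 100 and 300 mg/ml standards in a phantom matching the pigs' trunks and scan with the animal protocol. The gradient of 80 kV HU against 140 kV HU is the ratio to enter, about 1.57 at 35 cm. If you add piglets or change to split-filter scanning, calibrate again, since the ratio can climb with size in one mode and drop in the other.

The evidence for this remedy comes from phantoms, and living animals may be measured less accurately. Confirm on a second scan that the standards' virtual non-calcium values match calcium-free base material read in the mixed image. Once they do, analyse both diet groups with that setup.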